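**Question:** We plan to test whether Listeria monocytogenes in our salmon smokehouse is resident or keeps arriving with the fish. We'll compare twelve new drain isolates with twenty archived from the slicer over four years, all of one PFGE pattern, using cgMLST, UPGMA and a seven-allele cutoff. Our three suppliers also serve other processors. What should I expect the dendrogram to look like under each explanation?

**Best answer:** You're asking overall similarity to reveal a history, when near relatives could reach you by separate routes. An established population accumulates variety, and its members can become less alike than some of them are to a cousin from elsewhere. Grouping the most similar first then mixes the cousin in.

Your slicer population has had four years to diversify, and the fish could carry the same lineage. A distant newcomer would stand apart, but a close one could be fewer alleles from your residents than they are from each other. Both explanations can thus give one tight cluster, and you might dismantle equipment while contaminated deliveries continue.

Ask whether the drain isolates fall inside the slicer clade, which neither the cutoff nor UPGMA reliably tells you. Add PFGE-matched isolates from incoming fish and unconnected sites. Build a neighbor-joining tree, which allows unequal rates of change, from assembly-based calls or combined summary calls. Avoid assembly-free core calls alone. Root it on an isolate of the same sequence type with a different pattern.

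Descendants of the slicer population should fall within its clade, and independent arrivals should branch outside, though this isn't guaranteed. If fish isolates fall inside too, reintroduction remains possible. Confirm with whole-genome MLST or SNPs even for a three-allele match, and read the result alongside your delivery records.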